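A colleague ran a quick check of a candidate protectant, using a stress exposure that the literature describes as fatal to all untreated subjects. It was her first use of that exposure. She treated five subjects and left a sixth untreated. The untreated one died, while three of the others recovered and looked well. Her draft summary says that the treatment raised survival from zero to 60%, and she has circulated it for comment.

The zero in that summary has not been established. Suppose that the treatment does nothing and any three of the six were going to die. The control would be among them half the time, which is why a one-sided Fisher's exact test gives 0.5. The draft should state the counts and say that they cannot show whether the treatment helps.

The literature may not fill the gap. She should look up how many untreated subjects were tested near her exposure, since it could be just one. With n deaths out of n, the one-sided 95% upper limit on survival is 1 − 0.05^(1/n), which is still 63% for three. A different apparatus adds more doubt, and turning the stress up slightly would not remove it.

Above all, the repeat should be designed on the expectation that some controls will live. She should randomize equal groups and expose them together, with six in each as a minimum that reveals only very large effects. Both groups also need a preselected injury measure, because subjects that look well can be damaged inside.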